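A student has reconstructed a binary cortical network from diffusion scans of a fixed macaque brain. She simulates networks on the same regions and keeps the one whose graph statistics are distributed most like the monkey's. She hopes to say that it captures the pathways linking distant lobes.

**What would a quick declaration of success get wrong?** It would treat local resemblance as long-range accuracy. In human networks, the distribution score max(KS) mostly reflects short edges.

**Why can hubs be wrong unnoticed?** Length-matched rewiring of long edges displaces hubs more, but rewiring short edges worsens the score more, through clustering.

**What should she measure?** She should divide shared edges by real edges within macaque-scaled length bands and correlate regional degree ranks. Because the evidence is human, she should also compare shortest-first with longest-first rewiring of her network, tracking score and degree correlation.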